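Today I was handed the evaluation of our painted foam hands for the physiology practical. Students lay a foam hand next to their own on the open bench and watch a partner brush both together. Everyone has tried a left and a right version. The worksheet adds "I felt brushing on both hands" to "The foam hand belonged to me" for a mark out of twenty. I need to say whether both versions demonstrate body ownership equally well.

The open bench catches my attention, because students can see their real hand. They may therefore feel both brushes about equally with either version, while the mismatched one feels less like theirs. The worksheet total could blur exactly the difference I need.

I will extract the belonging rating, calculate matching minus mismatched for each student, and run a t-test of those differences against zero. That result and its confidence interval will guide my recommendation. I will examine brushing ratings separately, since their persistence is only tentatively supported and foam might behave differently.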